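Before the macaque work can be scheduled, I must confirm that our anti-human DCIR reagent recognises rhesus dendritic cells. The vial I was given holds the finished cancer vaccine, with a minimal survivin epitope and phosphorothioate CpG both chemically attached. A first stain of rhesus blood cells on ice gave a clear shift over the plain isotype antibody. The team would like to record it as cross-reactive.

I must compete each cargo before accepting that shift. Fifteen minutes ahead of staining, I'll add free epitope at 15 µM, non-stimulatory phosphorothioate oligonucleotide at 5 µM or unlabelled anti-DCIR at 100 µg/ml, alone and together, repeating this with an identically loaded isotype. Either cargo might bind ice-cold dendritic cells without DCIR, mimicking cross-reactivity and resisting receptor blockade. Only signal that anti-DCIR displaces supports recognition. Peptide binding is established for a single mouse epitope, so these tubes must decide our case. If it occurs, I'll propose an extended peptide or full-length genetic fusion.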